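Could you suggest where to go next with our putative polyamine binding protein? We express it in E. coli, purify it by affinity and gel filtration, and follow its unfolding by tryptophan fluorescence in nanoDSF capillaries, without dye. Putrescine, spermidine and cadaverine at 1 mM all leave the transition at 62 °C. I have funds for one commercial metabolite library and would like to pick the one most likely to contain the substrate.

Dialyse your protein through four buffer changes, stirring briskly, and rerun those three polyamines before buying anything. E. coli makes polyamines, and a tightly held one can survive both columns, whatever optics you use afterwards. Stripping can reveal a shift of ten degrees or so where millimolar ligand previously did nothing. On equilibrium grounds you would expect your excess to show binding already, but that expectation is unreliable here. Precedents are few, so load undialysed protein in neighbouring capillaries as a check. For now, your original candidates remain open.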